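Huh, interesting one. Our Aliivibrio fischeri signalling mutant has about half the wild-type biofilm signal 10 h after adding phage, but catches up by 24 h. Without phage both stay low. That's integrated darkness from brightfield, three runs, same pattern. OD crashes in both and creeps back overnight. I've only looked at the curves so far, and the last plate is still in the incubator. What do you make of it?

My best bet is that phage triggers biofilm formation in both strains and the mutant is slower to respond. Three matching runs make the early gap convincing, but I'd look at the images before trusting the catch-up, because darkness also counts debris, aggregates and settled cells.

If the delay is real, you should see the same kind of compact colonies in both strains, appearing later or growing more slowly in the mutant. That would suggest the pathway speeds up the response but isn't essential for it.

The next possibility is that the mutant simply has fewer survivors or regrows more slowly. Overlay the OD curves and compare the timing and depth of the crash. OD is unreliable near the bottom and with clumps, so a small difference could be hiding there.

The catch-up could also be misleading. After phage lysis, V. cholerae cells making little or no matrix can form large aggregates that score as biofilm and hide a lasting defect. Your species may differ, but suspect this if only the mutant has big, sprawling clumps. Resistant cells settling overnight could also darken both sets of wells, which would look like haze or loose patches arriving as OD recovers. Alternatively, wild type may have hit a ceiling, either biological or optical. Check whether it plateaus early and whether its colony centres are nearly black.

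So first, put the 10 h and 24 h images side by side at identical contrast, with the masks overlaid if you use any. Then use the plate you still have. At its endpoint, image it, gently wash some wells twice with salt-matched medium, and image again. Attached biofilm should stay, while sediment mostly leaves. Staining with 0.1% crystal violet gives you an independent measure. Before washing, save some culture to streak out and test for phage resistance.

Next run, include a complemented mutant, take washed samples and viable counts at 10 h, and compare time to half-maximal signal, with one value per strain per run. If you see those clumps, add a matrix synthesis knockout with phage. If it forms them too, score them separately in every well, using a maximum object area if they are clearly larger than wild-type colonies. If survival differs, try phage-free sonicated cells on both strains. A delay that persists there would point to the response to lysed cells, independent of killing.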